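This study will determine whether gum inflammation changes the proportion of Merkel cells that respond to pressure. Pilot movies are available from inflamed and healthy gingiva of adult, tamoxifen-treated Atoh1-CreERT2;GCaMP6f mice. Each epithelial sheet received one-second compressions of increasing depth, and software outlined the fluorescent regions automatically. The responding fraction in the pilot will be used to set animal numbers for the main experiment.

Pilot responses will enter the sample size calculation only after cell identity is confirmed. Atoh1-CreERT2 can label mainly non-Merkel cells in the adult mouth, and these are also pressure sensitive. Counting all outlined regions could therefore size the study for the wrong population.

1. We will stain whole mounts from both conditions for GFP and keratin 8 (K8). Specificity will be the share of GFP-positive cells that contain K8, and coverage will be the share of K8-positive cells that contain GFP. Specificity will govern attribution. We will measure it ourselves because existing evidence is sparse.

2. If specificity is low and recorded cells cannot be matched to the stain, we will run a new pilot with VGLUT3-Cre, validated likewise. Only clustered cells will qualify, since most scattered gingival cells labeled by that driver lack K8.

3. We will measure background-subtracted (F − F0)/F0 in single cell bodies, where F0 is resting fluorescence, and reject irregular patches.

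4. The endpoint will be compression responders divided by qualifying cells that respond to 75 mM KCl.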